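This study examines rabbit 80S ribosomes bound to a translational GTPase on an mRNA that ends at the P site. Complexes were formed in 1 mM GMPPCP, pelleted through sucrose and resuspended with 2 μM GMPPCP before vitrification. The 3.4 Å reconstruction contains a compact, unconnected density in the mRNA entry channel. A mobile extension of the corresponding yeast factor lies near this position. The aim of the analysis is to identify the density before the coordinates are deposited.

We will test GMPPCP first, because nucleotide from assembly may remain in the vacated channel despite pelleting and a nominal 500-fold dilution. Proximity in yeast does not establish identity. If the density matches a reference nucleotide in size, we will fit GMPPCP, seeking a stacked base and phosphates near basic residues or magnesium. We will then compare other additives and ions by half-map cross-validation. A supported fit will be reported as a probable preparation artifact, with the 1 mM assembly concentration. Because such retention is poorly documented, confirmation requires omitting or replacing GMPPCP.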